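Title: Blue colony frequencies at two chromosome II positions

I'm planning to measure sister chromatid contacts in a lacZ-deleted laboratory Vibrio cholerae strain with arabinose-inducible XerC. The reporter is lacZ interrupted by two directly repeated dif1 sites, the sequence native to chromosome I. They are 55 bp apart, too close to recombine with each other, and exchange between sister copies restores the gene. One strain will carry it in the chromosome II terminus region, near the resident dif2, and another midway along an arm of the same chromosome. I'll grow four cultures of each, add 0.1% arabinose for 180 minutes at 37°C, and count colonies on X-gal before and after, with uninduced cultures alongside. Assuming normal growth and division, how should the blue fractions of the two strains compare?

During three hours of induction, a growing cell makes XerC and passes through several rounds of replication and division. Each round produces sister reporters, but contact alone does not restore lacZ. Productive XerCD recombination at dif1 needs activation by FtsK, which acts at the division septum. A mid-arm reporter is copied and moved away well before that happens. The chromosome II terminus remains near midcell, where its sisters can still meet within reach of FtsK, even if they have begun to separate.

One concern is that a chromosome I site might work poorly on chromosome II, or recombine with the neighbouring dif2. Both chromosomes use the same XerC, XerD and FtsK, however, so dif1 remains a suitable substrate. The central regions of dif1 and dif2 differ, which strongly disfavours productive exchange between them. Such events would have to rival exchange between identical sister sites to upset the comparison, and that is unlikely.

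A second concern is that sister exchange joins the chromosomes into a dimer, potentially killing the cells that should become blue. Both strains retain dif2 and have XerC available during induction, so they can resolve these dimers at division. Losses would have to be severe and concentrated in the terminus strain to reverse the result. Once restored, lacZ is inherited, so transfer to plates preserves the record of earlier exchange. The stipulated normal growth also excludes an important arabinose-induced arrest.

The terminus strain should therefore show a clearly higher blue fraction after induction, with the mid-arm strain staying much closer to its starting and uninduced levels. The exact ratio cannot be predicted from these details. The difference reports sister contacts available for FtsK-dependent recombination around division, so a low mid-arm value does not imply that those sisters never touch after replication.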